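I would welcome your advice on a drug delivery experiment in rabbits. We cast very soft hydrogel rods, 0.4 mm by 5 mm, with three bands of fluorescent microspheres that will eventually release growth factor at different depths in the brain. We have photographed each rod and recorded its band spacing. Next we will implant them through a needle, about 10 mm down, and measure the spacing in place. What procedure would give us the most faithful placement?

Ordinarily you would insert an open needle and pull it back over a fixed plunger, but this guards the rod only as it exits. On entry, brain can wedge into even a bore this fine and press your bands together.

I would shield the tip with a tearable jacket. Take thin polymer tubing that just clears the needle, allowing about 18 mm so you can grasp it. Fuse one end shut, shorten the fused part to 0.5 mm, and slice through it three times lengthwise. Refine this in a gel phantom until it enters intact but splits when lightly pulled.

Load the rod and fit a sterile jacket, leaving exposed shaft above. Open the dura, reach full depth, and fasten the needle. Pull the jacket up until it splits, then remove needle and jacket while another arm holds the plunger.

Experience is scant and comes from neural constructs in rats, so confirm band spacing in thick slabs from a few rabbits euthanised directly after placement. Allow for a track wider by roughly 150 µm.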